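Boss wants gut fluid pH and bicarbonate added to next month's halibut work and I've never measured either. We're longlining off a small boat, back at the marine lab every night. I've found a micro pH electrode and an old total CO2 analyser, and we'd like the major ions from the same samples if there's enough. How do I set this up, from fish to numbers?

I'd collect fluid on the boat, read pH straight away, and run total CO2 that evening, freezing the remainder for ions. About 0.5 ml should usually cover everything.

1. Beforehand, test the analyser with fresh sodium bicarbonate standards, and rehearse on a spare fish. Gut fluid often contains 40 to 100 mM, so it may need diluting.
2. Kill and sample each fish promptly, noting depth, soak time and gut contents. Clamp the intestine into consistent segments and draw fluid into a syringe without air.
3. Calibrate with pH 7 and 10 buffers at sample temperature and read a small aliquot, expecting roughly 8 to 9. If it's too rough, read it ashore.
4. Keep the rest in full, tightly capped tubes on ice.
5. Spin capped, ideally aboard, and analyse only supernatant, because the white carbonate precipitates inflate total CO2. Run duplicates between standards.
6. Calculate bicarbonate and carbonate from pH and total CO2 using seawater constants at your temperature. The split is approximate, so report the measurements too.
7. Dilute the remainder for sodium, potassium, magnesium, calcium, chloride and sulphate, acidifying the cation portion with nitric acid before freezing to prevent precipitation.

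Report the ions as post-capture values. Hauling from depth may force seawater into the gut, raising sodium and chloride and diluting magnesium, though total CO2 seems less affected. If you need resting ions, compare with a few fish recovered for a week or two at bottom temperature and fasted for the last four days.

If the analyser proves unreliable, double endpoint titration with your electrode gives bicarbonate equivalents directly.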